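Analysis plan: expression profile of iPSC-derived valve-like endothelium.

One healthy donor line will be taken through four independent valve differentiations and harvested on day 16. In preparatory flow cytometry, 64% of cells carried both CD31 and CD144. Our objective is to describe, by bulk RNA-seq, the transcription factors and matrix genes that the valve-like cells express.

Endocardial and vascular cells both carry CD31 and CD144, and valve protocols yield both types. Sequencing the whole double-positive population would exaggerate vascular transcripts and dilute the ones we seek, so we will subdivide it.

Sorting. Live CD144+ singlets will be plotted for LEPR against CLDN5, with boundaries set by fluorescence-minus-one controls. LEPR+ CLDN5− cells will form the primary sample. CLDN5+ cells will form a vascular comparator, and their share will be recorded for each batch. NPR3 will not be used for selection, since it labels chamber endocardium but not valve endothelium.

Reagents. Antibodies must recognize extracellular epitopes. The CLDN5 antibody must stain unfixed vascular control cells before we accept any negative gate.

Release for sequencing. By qPCR, both fractions must express CDH5. The primary sample must show more LEPR, ADGRG6 and ART4, and less CLDN5, PDGFB and A2M.

Limits. Evidence for this sort is narrow, so a pilot will come first. The gate retains chamber cells too, and we will report the samples as fetal-like and endocardial-enriched pending comparison with primary valve cells.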